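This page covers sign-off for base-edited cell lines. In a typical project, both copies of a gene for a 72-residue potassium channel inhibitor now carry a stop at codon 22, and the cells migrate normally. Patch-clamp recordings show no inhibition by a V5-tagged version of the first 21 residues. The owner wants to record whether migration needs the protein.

1. Withhold the label "knockout," because V5 alone might disable an otherwise fully active peptide. How often this happens is unknown.
2. Make a comparator producing no peptide, even from internal starts, to define complete loss.
3. Record current density from wild type, the untagged edited allele, that null and an empty control. Only the untagged allele tests the real product.
4. Compute (null − mutant)/(null − wild type). Near zero supports loss, and near or above one indicates retention.
5. Judge migration in the null, since surviving inhibition could conceal a requirement.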